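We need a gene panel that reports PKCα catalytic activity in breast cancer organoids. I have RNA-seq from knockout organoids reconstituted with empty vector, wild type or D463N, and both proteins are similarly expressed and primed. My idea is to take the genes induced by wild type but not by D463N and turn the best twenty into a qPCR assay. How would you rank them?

Your whole list depends on D463N, which can lose non-catalytic functions despite normal priming. Its ATP binding is over 1,000-fold weaker than wild type's, versus about 100-fold for the equally inactive D463H, which can exaggerate wild-type transcriptional effects. Your panel might therefore report conformation.

Before ranking, profile D463H at matched protein levels and measure both mutants' ATP affinities by titration. Set aside genes that either mutant induces, and prioritize those that neither restores. Other groups' findings are mixed, so check which mutant follows wild-type turnover after stimulation in your organoids.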